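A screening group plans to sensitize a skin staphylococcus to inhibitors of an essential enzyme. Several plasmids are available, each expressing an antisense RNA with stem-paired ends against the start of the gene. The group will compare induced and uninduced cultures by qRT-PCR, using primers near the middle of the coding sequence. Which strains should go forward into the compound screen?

Strain choice rests on Ct values, and each Ct reports only the stretch amplified. In Staphylococcus epidermidis, such antisense can almost erase the binding-site signal while sparing signals downstream. Mid-gene primers might therefore eliminate your useful strains.

Primers wholly within the targeted stretch would amplify the antisense and plasmid. It follows that your main pair needs one primer inside and one outside.

Laboratories get differing results, so test both positions, plus equally mixed induced and uninduced RNA. If that mixture reads well below their linear average, or neither position drops, choose strains by enzyme activity. Otherwise, shortlist by the boundary pair.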